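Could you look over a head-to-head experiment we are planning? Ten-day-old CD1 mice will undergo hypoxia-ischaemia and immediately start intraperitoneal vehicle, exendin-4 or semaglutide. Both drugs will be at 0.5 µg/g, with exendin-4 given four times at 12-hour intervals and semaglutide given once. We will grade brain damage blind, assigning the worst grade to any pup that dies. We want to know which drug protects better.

Cut the semaglutide to a single 0.25 µg/g injection and give 2 mg/g glucose by mouth with it, leaving exendin-4 as it is. Expect similar protection from the two drugs on those terms.

Matching the doses looks fair, but semaglutide causes rapid hypoglycaemia lasting at least a day in these animals, and at 0.5 µg/g it fails to lessen damage. Practical experience points to more deaths as well, each of which would enter your average as a worst grade. The lower dose with glucose avoids both the hypoglycaemia and those extra losses.

Add an injured arm receiving vehicle and glucose, so that you can separate the drug's effect from the supplement's. Sample blood glucose in injured pups half an hour, 2 hours and 24 hours after injection, and use the values to decide on further feeds. If semaglutide and vehicle pups are equally low, look at your injury procedure and nursing.

Then compare the drugs using mortality in each arm, grades for all pups and grades for survivors alone.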